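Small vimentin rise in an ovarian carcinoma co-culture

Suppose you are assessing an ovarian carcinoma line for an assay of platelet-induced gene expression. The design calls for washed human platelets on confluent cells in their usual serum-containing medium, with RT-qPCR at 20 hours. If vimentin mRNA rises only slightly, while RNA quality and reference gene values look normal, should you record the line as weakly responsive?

A fold change arises from the cells, the platelets and the medium together, so a low value may understate the cells' capacity. In confluent TE11A esophageal carcinoma cells in DMEM with serum, chelating calcium with 2 mM EGTA increases platelet induction of vimentin mRNA, while more than 3 mM virtually removes it. Whether your ovarian line shares the gain needs checking.

1. Choose a starting EGTA dose equal to your medium's calcium molarity. About 2 mM matches DMEM, but would be an excess in a medium with much less calcium.
2. Set up replicate wells with and without EGTA on a single plate, each condition with its own no-platelet control.
3. Add fresh medium, then EGTA where assigned, then platelets from one preparation straight away.
4. Rinse and collect RNA after 18–20 hours, and calculate induction against each matching control.

Make EGTA part of the assay if the improvement exceeds replicate scatter and baseline expression stays the same. If not, leave it out and report the response measured in ordinary medium.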